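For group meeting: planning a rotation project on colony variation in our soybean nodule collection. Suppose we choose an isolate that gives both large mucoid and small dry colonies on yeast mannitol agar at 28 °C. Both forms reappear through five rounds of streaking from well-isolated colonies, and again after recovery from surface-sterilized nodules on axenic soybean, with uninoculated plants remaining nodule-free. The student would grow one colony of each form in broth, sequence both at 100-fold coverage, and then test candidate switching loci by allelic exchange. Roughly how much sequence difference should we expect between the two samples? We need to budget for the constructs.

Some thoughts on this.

What would a true switch look like? I would expect a few mutations, an inversion, a moved insertion sequence or no sequence change at all. But that budget assumes both forms descend from one cell. Has anyone shown that?

Do five rounds of streaking show it? For many bacteria, I would be satisfied. Soybean rhizobia, however, make sticky polysaccharide and can remain in clumps. A well-isolated colony can start from several cells. A dry strain could travel within a mucoid partner's slime through repeated streaks, so both forms would keep reappearing.

Does the plant passage settle it? No, because two strains can occupy one nodule, and surface sterilization spares whatever is inside. Even a companion that cannot nodulate may get in. The uninoculated plants argue against stray rhizobia in the growth system. They say nothing about the purity of the inoculum.

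Which explanation do I favor? Reversible switching is possible, but it must be frequent enough to show at every streak. A persistent mixture needs only stickiness and shared nodules, both ordinary for these organisms. I lean toward two distinct strains, though I cannot be certain. Would 100-fold coverage help? It should expose the problem, but either broth could itself be mixed, and the differences would not identify a switch.

I would therefore expect tens of thousands to hundreds of thousands of nucleotide differences, plus differences in gene content. Separate genera might barely align.

Budget for purification and sequencing now, and commit nothing to constructs yet. Have the student disperse cells with dilute Tween, confirm single cells under the microscope and plate dilutions. Then sequence the purified forms and compare their overall identity. Allelic exchange deserves funding only if they prove nearly identical.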